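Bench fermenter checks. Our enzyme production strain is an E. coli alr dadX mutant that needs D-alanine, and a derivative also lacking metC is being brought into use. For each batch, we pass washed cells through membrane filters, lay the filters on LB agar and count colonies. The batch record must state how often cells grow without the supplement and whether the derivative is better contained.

1. Split each sample between filters on LB and filters on osmoprotective agar. This matters most, because LB can miss roughly nine in ten D-alanine escapees, probably through bursting of weak-walled cells. A filter gives no osmotic support.
2. Make the agar from equal volumes of two separately autoclaved stocks: 75 g/L brain-heart infusion with 20 g/L agar, and 200 g/L sucrose with 10 mM magnesium sulfate.
3. Filter dilutions for both media supplemented with 200 µg/mL D-alanine, so that each has its own viable count.
4. Run independent cultures of both strains, since the derivative's advantage on LB may disappear under protection.
5. Incubate at 37°C until counts level off, as escapees can be slow.
6. Confirm colonies on the selective agar they came from, because LB could reject fragile ones.
7. Divide confirmed escapees by viable cells filtered. For blank filters, three divided by that cell count gives the 95% upper bound.
8. Record frequencies and strain ratios with confidence intervals for both media. Judge containment by the higher frequency to avoid overstating it.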